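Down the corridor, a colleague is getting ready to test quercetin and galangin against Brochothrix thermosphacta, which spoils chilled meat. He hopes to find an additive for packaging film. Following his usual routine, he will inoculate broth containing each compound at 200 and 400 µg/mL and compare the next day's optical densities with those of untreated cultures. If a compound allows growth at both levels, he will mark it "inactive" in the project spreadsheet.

**Review:** Two high doses cannot support that label. In broth tests with Staphylococcus aureus, both compounds inhibit within a narrow window, with turbidity returning at two to four times the minimum inhibitory concentration. Outcomes differ between laboratories, and he should presume no particular response shape for Brochothrix. He needs to check his own culture at doses low enough to catch activity that 200 µg/mL might overshoot.

The main revision is to test 8, 16, 32, 64, 128, 256 and 512 µg/mL in triplicate. The upper doses should stay, because quercetin can require roughly 300 µg/mL against S. aureus. He should hold the solvent constant, include growth and solvent controls, and subtract an uninoculated compound blank at each level, since these colored, poorly soluble substances contribute to optical density. Every well gets read, and any decline in inhibition toward the top gets confirmed by plate counts.

He should advance any compound that prevents growth at some dose, and reserve "inactive at 8–512 µg/mL" for one that fails at all seven.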